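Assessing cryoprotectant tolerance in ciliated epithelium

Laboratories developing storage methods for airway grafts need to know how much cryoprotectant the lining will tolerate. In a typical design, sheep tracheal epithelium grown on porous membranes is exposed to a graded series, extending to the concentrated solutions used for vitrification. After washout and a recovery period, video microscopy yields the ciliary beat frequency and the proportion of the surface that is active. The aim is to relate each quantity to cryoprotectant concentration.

Conventional analysis trusts a frequency whenever a sufficient proportion of the image is active. The reasoning is circular, since both quantities are extracted from the same variations in brightness. In epithelium that has mostly died, both may persist or even rise, possibly because loose material keeps moving. A lethal solution can then appear better tolerated than a weaker one. Unless every concentration is known to be noncytotoxic, survival must be determined independently before either curve is fitted.

The necessary measurements are made on the filmed cultures. Basolateral medium is sampled for lactate dehydrogenase (LDH), after which each culture is filmed, washed, tested for electrical resistance and incubated with resazurin. Representative membranes are fixed for histology. With vehicle controls from the same animal and run, percent viability equals 100 × (sample − blank)/(vehicle − blank).

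A culture is considered destroyed when low viability coincides with high LDH, barrier failure or cell loss in sections. A provisional threshold of 50% is checked against pilot histology and thereafter held constant. The assays are interpreted jointly, for resazurin reduction may increase under mild stress, and neither enzyme leakage nor low resistance alone proves destruction.

Destroyed cultures contribute to neither curve, regardless of how their recordings look. They appear under their own symbol and are reported as cytotoxic by concentration. Surviving cultures contribute their active areas, however small. They contribute frequencies only when activity exceeds the noise floor and beating is confirmed by eye, with the remainder recorded as not quantifiable. Where too few concentrations are left, the highest no-effect and lowest effect levels replace the curve.

Support for this rule is narrow and comes from surfactant-exposed human cells, so other systems require verification. The analyst plots both readouts against viability, examines recordings behind any rebound, and repeats the fits at thresholds of 30% and 70% and with all cultures. Effect levels for resistance and LDH are also compared, as damage can precede any change in frequency.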